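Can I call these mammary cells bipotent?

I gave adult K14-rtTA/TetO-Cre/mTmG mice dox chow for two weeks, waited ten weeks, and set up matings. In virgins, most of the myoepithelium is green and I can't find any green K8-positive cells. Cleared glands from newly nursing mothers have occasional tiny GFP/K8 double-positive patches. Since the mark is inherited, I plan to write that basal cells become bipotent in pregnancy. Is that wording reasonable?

**Best answer**

I would write, "These patches probably reflect doxycycline-independent recombination in luminal cells and do not establish basal origin." Your argument requires Cre to stay off after the chow is removed, but this driver can fire in luminal cells during pregnancy, however clean the virgins look. That alone could give you every patch.

The experiment that matters most is to breed females with all three transgenes that have never had dox. Harvest them at the same parity and day of nursing. The leak has only been described qualitatively, so you need your own colony's rate. Record patch sizes, the labeled luminal fraction, and patches per epithelial volume. Then subtract the undosed mean from the dosed mean, with mice as replicates.

Patches without green basal neighbors also favor a luminal origin, although finding such neighbors means little with your dense labeling.

An excess could still come from rare luminal cells hit during dosing. Follow it up by labeling the luminal layer almost completely and testing for dilution in ducts and alveoli separately.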